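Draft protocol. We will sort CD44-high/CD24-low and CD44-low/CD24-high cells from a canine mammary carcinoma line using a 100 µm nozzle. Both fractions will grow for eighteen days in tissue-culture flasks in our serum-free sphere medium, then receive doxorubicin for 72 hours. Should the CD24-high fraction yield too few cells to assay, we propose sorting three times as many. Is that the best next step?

Comments. The draft borrows a medium used to enrich one population in suspension and asks it to maintain two on a surface. Enrichment can come simply from the other cells dying, and says little about whether the survivors stay the same. A larger sort might therefore lose more CD24-high cells, while unnoticed drift in the other flask shrinks any real difference in drug response.

This can happen with transformed human mammary cells. Attached in mammosphere medium, the stem-like fraction produces epithelial CD44-low/CD24-high cells within two weeks and the non-stem fraction dies, whereas complete serum medium can preserve both for about a month. Nobody knows why, and reports are mixed, so in dog cells it is a suspicion to test.

1. Sort both fractions to above 99.5% purity.
2. Grow each attached in sphere medium and, alongside, in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone.
3. After 14 days, compare viability, morphology and CD44/CD24 profiles.
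4. Expand in a medium that preserves both, restaining weekly and on dosing day.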